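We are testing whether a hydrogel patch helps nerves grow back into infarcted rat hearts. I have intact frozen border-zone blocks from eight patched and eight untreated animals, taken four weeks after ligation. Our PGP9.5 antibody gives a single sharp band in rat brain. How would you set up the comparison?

Most people would blot the blocks for PGP9.5, but heart muscle makes this protein too. In mice, myocytes appear to supply most of it at baseline and drive its rise after infarction. The rat share is uncertain without denervated controls, so a stronger band cannot establish regrowth.

Cryosection and post-fix one piece to check preservation. Then co-label matched border regions for PGP9.5, troponin T and tyrosine hydroxylase. Exclude myocytes, setting thresholds against their staining in both groups. Compare fiber area per myocardial area for each rat, using tyrosine hydroxylase as independent confirmation.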